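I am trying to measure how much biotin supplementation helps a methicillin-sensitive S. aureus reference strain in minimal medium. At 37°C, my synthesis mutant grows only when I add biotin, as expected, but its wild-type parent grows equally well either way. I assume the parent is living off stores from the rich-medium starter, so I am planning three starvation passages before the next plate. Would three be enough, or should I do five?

Hold off on the passages and cool the plate. Your mutant already indicates that background biotin and carryover are under control. The parent makes its own supply, and at the optimal temperature that work may cost it no speed, whereas at 30°C supplementation can raise its growth rate by roughly half. Keep your inoculum preparation, run 0 and 4 nM biotin at 30°C for around 40 hours, and compare exponential doubling times. Findings differ among laboratories, so verify this in independent repeats, and try above the optimum too before declaring no benefit.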